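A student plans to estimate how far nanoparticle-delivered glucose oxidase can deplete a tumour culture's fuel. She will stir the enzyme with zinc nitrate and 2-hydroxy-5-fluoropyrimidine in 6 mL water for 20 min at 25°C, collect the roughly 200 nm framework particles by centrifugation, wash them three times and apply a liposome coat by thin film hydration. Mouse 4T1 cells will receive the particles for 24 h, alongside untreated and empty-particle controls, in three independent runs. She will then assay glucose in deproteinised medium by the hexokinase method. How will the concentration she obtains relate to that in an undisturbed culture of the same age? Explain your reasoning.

If I imagine this ending with a misleading number despite tidy controls, I look first at the time between removing the medium and assaying it. Neither control contains glucose oxidase, so neither could reveal enzyme continuing to work in the tube. But she deproteinises the medium, which stops that reaction. To add even a tenth to a day's steady consumption would take over two hours at the same rate, although shaking in air could shorten that. Prompt acid precipitation makes the error small. The hexokinase assay also reads NAD(P)H, so it avoids the direct interference that peroxide would cause in a peroxidase-based kit.

Next I wonder whether peroxide could kill the cells and so spare the glucose they would have eaten. Empty particles wouldn't reproduce that. To reverse the result, the lost cellular consumption would have to exceed everything the enzyme oxidises. A moderately dense culture might use roughly a few millimolar per day. By comparison, just 0.01 unit of working enzyme per millilitre could nominally oxidise about 14 mM per day, and that is roughly 0.1 µg/mL of a good preparation. Encapsulation and oxygen supply will slow it, but the mild aqueous synthesis should preserve useful activity, and the enzyme doesn't need living cells. A reversal therefore seems plausible mainly with a very low active dose in a dense culture.

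I expect her treated medium to contain less glucose than an undisturbed, untreated culture of the same age, and the assay to reflect fairly what was in the well at harvest. Empty particles should give a value near the untreated one, or somewhat higher if zinc or the linker slows growth. The size of the fall depends on dose, oxygen supply and starting glucose, and it represents net depletion of the medium by enzyme and cells together.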